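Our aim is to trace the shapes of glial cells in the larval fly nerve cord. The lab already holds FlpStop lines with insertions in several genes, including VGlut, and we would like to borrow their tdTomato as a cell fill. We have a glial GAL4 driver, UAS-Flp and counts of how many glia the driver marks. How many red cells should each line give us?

The usual estimate multiplies driver-positive cells by Flp efficiency, which overlooks the reporter's location. Each cell must flip the cassette and also permit its transcription, giving:

Red cells = driver-positive cells × fraction flipped × fraction of those expressing.

Where the host gene is off, that final factor may be zero despite the UAS. Check glial transcript data for every host gene, and favour expressed ones. VGlut may give nothing. This silencing idea rests on sparse neuronal evidence, so pilot each line. Test any blank line with nSyb-GAL4 and UAS-Flp before declaring it defective.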